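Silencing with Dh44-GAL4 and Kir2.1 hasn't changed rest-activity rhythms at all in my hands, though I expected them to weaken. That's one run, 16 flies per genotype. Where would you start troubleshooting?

I'd start with the analysis, because this phenotype is likely to be a partial weakening that 16 flies could miss. Compare rhythm power against both parental controls over at least seven days of constant darkness, since light cycles can mask it and percent rhythmic is insensitive.

Next, check that Kir2.1 is reaching the cells. If yours is GFP-tagged, stain for GFP and DH44, looking for six pars intercerebralis neurons. If expression is missing or weak, reset the cross with verified stocks or another Dh44 driver.

Then repeat twice with about 32 males per genotype at 25°C, including Pdf-GAL4 driving Kir2.1 as a positive control. If that works and Dh44 silencing still does nothing, try rpr/hid ablation before concluding that the cells are dispensable under your conditions.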